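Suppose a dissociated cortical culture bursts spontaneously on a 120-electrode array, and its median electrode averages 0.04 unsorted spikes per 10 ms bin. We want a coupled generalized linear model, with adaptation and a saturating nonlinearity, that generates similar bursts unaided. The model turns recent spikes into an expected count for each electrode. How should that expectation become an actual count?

The customary answer is a Poisson draw, but that ties the variance to the mean λ and supplies too little noise inside this model's bursts.

Let the intensity within a bin instead fluctuate as a gamma variable with mean λ and shape r, and draw a Poisson count from it. The count is then negative-binomial. By the law of total variance, its variance is the mean intensity plus the intensity's variance, or λ + λ²/r.

The ratio to Poisson variance is thus 1 + λ/r. Take r = 0.2, a workable preset at this firing level. If λ is 0.01 between bursts, the ratio is 1.05. If λ reaches 1 within a burst, it is 6.

Because counts feed back, this added noise acts mainly on the high-activity state, destabilizing it and shortening bursts. Remove it with parameters unchanged, and bursts still start readily but stop later. Refitting under Poisson changes the couplings too, and yields very sparse bursting.

So fix r, maximize the negative-binomial likelihood, simulate with the same distribution, and export that sampler and r with the parameters.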